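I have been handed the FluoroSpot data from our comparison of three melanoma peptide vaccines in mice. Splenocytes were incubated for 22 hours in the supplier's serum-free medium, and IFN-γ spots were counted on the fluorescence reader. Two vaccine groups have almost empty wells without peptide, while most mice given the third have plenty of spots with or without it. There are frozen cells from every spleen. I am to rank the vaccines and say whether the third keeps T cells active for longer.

A quick write-up would credit the third vaccine with lasting activation that may have begun in our plate. It could also get the ranking wrong, because subtraction removes any cells that respond to both the medium and the peptide.

Serum-free formulations can contain albumin and other proteins. One vaccine may prime cells that react to an ingredient while the others do not, so my two quiet groups cannot vouch for the medium. Fluorescent detection changes none of this. I need to see the same cells in a medium without those proteins.

1. I will make base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. It gets no serum, albumin or serum substitute. That supports splenocytes for up to 24 hours, though anything longer would need testing.
2. I will thaw cells from all three groups and divide each mouse's sample between RPMI and the supplier's medium. Repeating the original condition keeps me from mistaking an effect of freezing for an effect of medium.
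3. Each half gets no peptide, irrelevant peptide and matching peptide, at 400,000 cells per well and 20 µg/mL peptide. I will use its assigned medium for resuspending, diluting and filling.
4. For each mouse and medium, I will record background and matching-peptide spots minus no-peptide spots.

If the background returns only in the supplier's medium and the specific response survives in RPMI, I will call it medium-dependent and rank all the vaccines in RPMI. If both signals vanish, I will check viability and a positive control. Background in both media would make activation in the mouse more plausible without proving it.

The evidence for this artifact is thin, and no ingredient has been identified, so my own comparison has to decide. Until then, I will report only the counts.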